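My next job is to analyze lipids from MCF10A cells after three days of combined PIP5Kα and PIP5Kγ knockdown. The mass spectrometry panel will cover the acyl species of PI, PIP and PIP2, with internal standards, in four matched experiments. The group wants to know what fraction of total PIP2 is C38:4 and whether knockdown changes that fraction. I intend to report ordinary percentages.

This knockdown lowers measured PI per sample, which would matter if I were using PIP2/PI to argue that cells maintain their PIP2. My question concerns composition within PIP2, however, and PI appears nowhere in the calculation. The amount of material harvested also cancels.

For each sample, I need 100 × C38:4 PIP2 ÷ the sum of all measured PIP2 species, using corrected signals and the same species list throughout. I will calculate those percentages as intended and report the paired difference between knockdown and control with its confidence interval.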